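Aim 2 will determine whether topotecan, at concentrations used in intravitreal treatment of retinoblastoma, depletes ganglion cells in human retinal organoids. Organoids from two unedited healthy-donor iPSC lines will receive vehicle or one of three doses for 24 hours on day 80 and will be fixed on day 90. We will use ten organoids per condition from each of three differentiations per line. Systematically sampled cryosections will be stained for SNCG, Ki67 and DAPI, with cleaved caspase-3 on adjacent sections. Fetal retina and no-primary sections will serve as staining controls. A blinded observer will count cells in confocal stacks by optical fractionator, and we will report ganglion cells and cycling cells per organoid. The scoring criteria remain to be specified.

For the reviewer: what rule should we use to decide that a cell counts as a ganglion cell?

SNCG is abundant in the cell bodies of human retinal ganglion cells, and at day 90 organoids should still contain a substantial population of them. Their spontaneous decline in culture will also occur in the vehicle group, so it does not undermine the comparison.

The mention of retinoblastoma raises the question of whether the marker can be trusted, since tumor cells or RB1-deficient retinal cells can express lineage markers abnormally while continuing to divide. These organoids, however, come from unedited healthy donors and should contain no such population. Ki67 and SNCG should label largely separate cells, so Ki67 can serve its intended purpose of counting cycling cells without becoming part of the ganglion cell definition.

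Position would be a poor criterion. Ganglion cells usually lie toward the inside of an organoid, but layering is imperfect and topotecan could disturb it, turning displacement into apparent loss. A size cutoff carries a similar risk if injured cells shrink. SNCG also labels axons, but confocal stacks allow the observer to distinguish a stained cell body from a fiber passing an unrelated nucleus. Cleaved caspase-3 cannot enter the rule for individual cells because it is on adjacent sections.

Injury may reduce SNCG in surviving cells. The nine days after washout make a transient reduction less concerning, and accepting dim but definite staining limits the risk further. Fetal retina and no-primary sections provide suitable references for that judgment. Reporting fractionator totals per organoid also avoids the misleading rise in ganglion cell percentage that could follow the death of progenitors.

I am fairly confident that the conventional rule is sufficient here, without another marker. Count a cell as a ganglion cell when SNCG staining above background surrounds an intact, nonpyknotic DAPI nucleus that comes into focus within the disector, regardless of its layer. Fix the threshold from the staining controls before scoring begins, and apply it to every condition.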